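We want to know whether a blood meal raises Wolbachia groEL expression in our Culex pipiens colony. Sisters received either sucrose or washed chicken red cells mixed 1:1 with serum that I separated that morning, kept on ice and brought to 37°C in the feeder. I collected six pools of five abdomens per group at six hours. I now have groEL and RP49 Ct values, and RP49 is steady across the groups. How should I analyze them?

Most people would start by comparing normalized groEL expression between the blood and sucrose groups, and that is the right analysis here. Such a comparison can mislead when the serum has been heat-inactivated, typically at 56°C for 30 minutes, because the meal then lacks some activities of natural blood. Your serum was fresh and was warmed only to feeding temperature, so you already have the relevant group.

Average the technical replicates, then calculate ΔCt for each pool as groEL Ct minus RP49 Ct. Plot 2^−ΔCt for all twelve pools. Compare the groups on the ΔCt scale with a Welch interval, treating each pool as one observation. Subtract the sucrose mean from the blood mean and raise 2 to the negative of that difference to get the fold change. Convert the confidence limits the same way.

Check that amplification efficiencies are similar and that controls without reverse transcriptase are clean. DNA qPCR can show whether any rise reflects more bacteria or more transcription. Report the result as the six-hour response to blood in this colony, with the meal recipe in your methods.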